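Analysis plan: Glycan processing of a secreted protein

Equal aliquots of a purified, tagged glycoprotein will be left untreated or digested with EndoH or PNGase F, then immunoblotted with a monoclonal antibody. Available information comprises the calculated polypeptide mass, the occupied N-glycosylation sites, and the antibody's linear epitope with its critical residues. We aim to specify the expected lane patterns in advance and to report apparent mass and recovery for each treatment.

Sites will first be mapped against the entire epitope, including its flanks and the positions between critical residues. If an occupied site falls among the contacts, we will anticipate weak or absent signal after PNGase F, unless binding to digested material is already established. The predicted figure will show a dashed, possibly undetected band at polypeptide mass.

Better exposure cannot be assumed, because the enzyme replaces glycosylated asparagine with negatively charged aspartate. Glycan independence does not establish tolerance of that change. EndoH retains the asparagine, so its lane may stay visible, smeared if glycans are mixed and barely shifted if they are mostly complex.

Recovery will be judged from a total-protein stain and a duplicate tag blot, with an enzyme-only lane identifying PNGase F near 35 kDa. A blank with both controls positive will be scored as lost recognition. Two blank blots will prompt a transfer check, and an absent stained band as well will suggest protein loss.

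Because supporting evidence is sparse, any mechanistic claim will require comparing asparagine and aspartate versions of the epitope peptide.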